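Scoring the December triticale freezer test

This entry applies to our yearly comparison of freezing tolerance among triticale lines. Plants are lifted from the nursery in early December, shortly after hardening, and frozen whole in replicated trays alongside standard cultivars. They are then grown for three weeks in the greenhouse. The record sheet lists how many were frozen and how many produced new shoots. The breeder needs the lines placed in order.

Early sampling misleads when leaf fluorescence stands in for survival, because that proxy works best after weeks of natural frost. This test counts surviving plants directly, so score it normally.

1. Divide regrown plants by plants frozen for each line in each replicate, because new growth shows that the crown survived.
2. Average across replicates and report standard errors, because trays freeze slightly differently.
3. Rank from highest to lowest survival beside the standards, because they show how severe the freeze was.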